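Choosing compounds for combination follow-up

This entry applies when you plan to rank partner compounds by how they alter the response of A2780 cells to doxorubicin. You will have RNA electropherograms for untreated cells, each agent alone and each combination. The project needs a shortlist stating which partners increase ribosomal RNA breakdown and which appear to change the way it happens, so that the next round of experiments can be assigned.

1. Test every culture that supplies RNA for Mycoplasma by PCR, with positive and negative controls. This matters most, because doxorubicin produces diffuse rRNA fragments in clean A2780 cells and a few discrete bands in infected ones. Comparing traces at face value could credit a partner compound with a new cleavage mechanism that really reflects an infected flask.

2. Repeat any work from a positive culture. Use never-infected cells, or cure with antibiotics and obtain a negative retest. Both remove the banded pattern and leave the diffuse response that you need to rank.

3. Collect a dose and time series with matched untreated cells. A starting range for doxorubicin is 1–10 µM over 24–72 hours. Intact controls and smearing that rises with exposure implicate treatment, but do not replace step 1.

4. Inspect the ladder and a known-intact RNA processed with the batch. A smear in either shows a technical fault, which must be corrected and the batch repeated.

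5. Score doses that leave more than 5 ng/µL of RNA. Calculate total abnormal peak area / (28S area + 18S area), then divide by the same ratio for the matched untreated control. Include diffuse signal in the numerator, since counting only tidy peaks misses the response of clean cells. Compare each combination with its single agents.

6. Measure killing separately by cell counts and drug-free regrowth. Degradation and death can part company, as in NIH3T3 fibroblasts, which doxorubicin kills without a clear rise in this score.

7. Draw up the shortlist from PCR-negative cultures alone. Advance partners that raise the score beyond the single agents as candidates for increasing rRNA breakdown, and list their killing data beside them. Assign a partner to cleavage studies only if it gives sharp, treatment-dependent bands in those clean cells.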